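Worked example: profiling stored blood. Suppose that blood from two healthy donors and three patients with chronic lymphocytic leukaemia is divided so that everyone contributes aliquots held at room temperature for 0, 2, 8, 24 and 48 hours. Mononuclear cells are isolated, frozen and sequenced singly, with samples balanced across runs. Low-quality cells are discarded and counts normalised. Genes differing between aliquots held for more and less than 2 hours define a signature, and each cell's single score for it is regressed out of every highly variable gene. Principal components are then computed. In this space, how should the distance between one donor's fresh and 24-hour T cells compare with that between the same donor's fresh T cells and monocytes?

Two sources of variation set these distances. The first is cell identity. T cells express CD3D, CD3E and TRAC, while monocytes express LYZ, S100A8, CST3 and hundreds of other genes that are low or absent in T cells. These large, coordinated differences normally dominate a leading principal component.

The second is storage. A day at room temperature induces stress responses and lowers many transcripts, enough to displace stored T cells visibly from fresh ones, but they keep their lineage programme. Because every donor supplies every time point and runs are balanced, the signature should mainly capture storage rather than donor or batch. Regression then removes the part of each gene's variation that follows the score linearly, drawing the fresh and 24-hour T cells together.

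Could the same regression also erase the difference between cell types? Monocytes and T cells may have different baseline scores, so some real biology could be subtracted. However, to collapse their separation, the score would have to be nearly a stand-in for cell type. Here it varies with holding time within each type, and both types occur at every time. Fitting one score can therefore trim the lineage difference, but should leave most of it intact.

The storage correction will not be perfect either, since a single score cannot describe every cell type's response or genes with different time courses. What remains is a fraction of a shift that was already smaller than the gap between lineages.

The donor's fresh and 24-hour T cells should therefore lie close together, probably with substantial overlap, and their distance should be much smaller than that between the fresh T cells and monocytes.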